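An assay of DNA synthesis in opened, non-replicating HIV particles is meant to show how much their shell needs the stabiliser IP6. When the particles are opened too gently, synthesis continues without it, possibly because residual membrane supports the core. In general, withdrawing one support reveals little while another remains.

Exercise

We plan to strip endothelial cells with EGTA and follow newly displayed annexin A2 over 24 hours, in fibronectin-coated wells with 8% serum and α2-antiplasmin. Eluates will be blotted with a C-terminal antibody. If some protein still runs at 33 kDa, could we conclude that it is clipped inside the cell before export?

Solution

This inference treats closing one outside route as closing them all, so whatever a second route produces gets assigned to the wrong source. Plasmin is withdrawn like IP6, and a chymotrypsin-like activity, probably in the serum, sustains the outcome as the membrane may. You would be proposing intracellular processing without evidence.

In such cultures that activity can supply most of the 33 kDa form, and plasmin yields a fragment of much the same size. Neither inhibitor suffices alone. Start recovery with 30 µM fresh chymostatin plus 0.66 µM α2-antiplasmin, alongside wells with each and with neither. Include lysate of stripped cells as the full-length reference, and expect the doubly treated eluate to run almost wholly at 36 kDa.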